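It is easy to take the zero of a molecular energy model for mere bookkeeping. But in models built from atomic terms plus interactions, basing it on the average training energy makes separated atoms as stable as bonded ones. Routine scores even improve, while unfamiliar twists can yield impossible energy drops, probably because no deep binding well was learned.

Fitting one structure to neutron reflections from isotopic versions of a surfactant and polymer film looks equally innocent. Yet buried layers may be substantial in two versions and unresolved in another, possibly through an effect of deuterium. Insisting that they match can push the discrepancy into the fitted top layer.

In each case, something settled beforehand may be wrong, leaving the fit to make amends elsewhere.

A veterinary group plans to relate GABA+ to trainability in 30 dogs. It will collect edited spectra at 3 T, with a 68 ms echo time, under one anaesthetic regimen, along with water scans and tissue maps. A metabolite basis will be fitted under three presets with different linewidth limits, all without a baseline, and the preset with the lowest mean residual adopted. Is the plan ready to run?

What is settled beforehand here is that only metabolites contribute. GABA, like the interactions or the top layer, can make amends, and the selection rule rewards it for doing so. In human spectra it probably broadens across both macromolecules and an unrelated 3.2 ppm feature. Whether dogs share that feature needs checking, but if they do, the winning preset could inflate GABA+ and obscure a link with behaviour.

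The rule should change first, since a constrained fit with conspicuous leftover peaks may measure individual differences better. For each preset, display the mean spectrum with its components, and distrust GABA that spills over 3.2 ppm. Add a fit with a stiff baseline and a two-proton Gaussian at 3.0 ppm, initially 14 Hz wide, reporting its sum with GABA and inspecting it likewise. Compare how water-referenced values without tissue correction follow grey matter fraction, but with only 30 dogs, give most weight to what the components cover.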